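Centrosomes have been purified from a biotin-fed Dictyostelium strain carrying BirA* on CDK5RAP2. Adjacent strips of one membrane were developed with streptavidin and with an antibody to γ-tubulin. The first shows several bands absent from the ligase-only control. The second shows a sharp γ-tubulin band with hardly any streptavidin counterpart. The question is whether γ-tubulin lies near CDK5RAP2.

Move the ligase to γ-tubulin and compare its self-labeling with its labeling of CDK5RAP2. The reason follows from how a band forms.

Let N be the amount of a target near the enzyme, P its exposure to activated biotin through proximity, and A its ability to accept that biotin. Each is necessary, so signal S ≈ N × P × A. Reading a blank as separation blames P while silently assuming that A is adequate.

Fusing the enzyme to the target makes P favorable. An antibody confirms that the fusion is present, and neighbor labeling above background confirms enzyme activity. If self-labeling is still weak, low A becomes the likely cause. CDK5RAP2 has its own A, so its band can be strong regardless.

Dictyostelium γ-tubulin accepts biotin poorly, so expect prominent CDK5RAP2, a faint fusion, and little or no endogenous γ-tubulin signal. That pattern supports proximity. Strong self-labeling would instead raise questions about tag position or abundance.

The argument yields no numerical ratios, and a lack of exposed lysines remains an untested explanation.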